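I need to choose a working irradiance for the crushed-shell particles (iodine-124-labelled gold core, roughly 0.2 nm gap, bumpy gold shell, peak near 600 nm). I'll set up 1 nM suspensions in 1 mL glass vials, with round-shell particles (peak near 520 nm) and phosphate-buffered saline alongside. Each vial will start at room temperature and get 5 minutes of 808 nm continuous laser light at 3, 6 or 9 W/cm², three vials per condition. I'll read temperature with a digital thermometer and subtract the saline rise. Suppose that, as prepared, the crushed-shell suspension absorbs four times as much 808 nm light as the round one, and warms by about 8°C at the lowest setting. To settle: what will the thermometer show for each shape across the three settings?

Gold particles convert absorbed light into heat and pass it almost immediately to the surrounding water. With the same volume, vial and exposure time, the saline-subtracted temperature rise is approximately proportional to absorbed power. It should therefore scale with irradiance, provided that the particles keep their structure.

Could the bumpy shells melt or smooth out during the run? That would require the gold to get much hotter than the liquid, as it can under intense pulsed lasers. At 9 W/cm² of continuous light, a particle tens of nanometres across absorbs very roughly a nanowatt or less and stays within about a hundredth of a degree of the water around it. The suspension itself will reach only about 45–50°C for a few minutes, far too mild to expect appreciable reshaping.

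Taking 8°C as the saline-subtracted rise, the approximate results should be as follows.

| Irradiance | Crushed shell | Round shell |
|---|---|---|
| 3 W/cm² | 8°C | 2°C |
| 6 W/cm² | 16°C | 4°C |
| 9 W/cm² | 24°C | 6°C |

The raw readings will be these values plus room temperature and the small saline rise. Extra evaporation and heat loss may leave the hottest vials slightly below the prediction, but the crushed shells should keep about a fourfold advantage throughout. From a 22°C start, 6 W/cm² should bring them to around 40°C, while 9 W/cm² is the setting to use for reaching the mid-40s or above.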